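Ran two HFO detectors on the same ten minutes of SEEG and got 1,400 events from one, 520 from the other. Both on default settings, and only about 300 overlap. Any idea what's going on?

That much disagreement is common, and different default thresholds are the likeliest cause. However, about 220 of the smaller set are also unmatched, so the detectors probably differ in frequency band, minimum duration or artifact rejection too. One may also be splitting bursts that the other merges.

Rerun both with the same montage, band (say 80 to 250 Hz), minimum duration and merging gap (about 10 ms), counting any temporal overlap on a channel as a match. Then blindly review 50 shared events and 50 unique to each detector, checking the raw traces for sharp transients masquerading as oscillations.

If both rank the channels similarly, the totals matter little. Otherwise, tune them against a few hand-marked minutes and keep whichever does better on a separate segment.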